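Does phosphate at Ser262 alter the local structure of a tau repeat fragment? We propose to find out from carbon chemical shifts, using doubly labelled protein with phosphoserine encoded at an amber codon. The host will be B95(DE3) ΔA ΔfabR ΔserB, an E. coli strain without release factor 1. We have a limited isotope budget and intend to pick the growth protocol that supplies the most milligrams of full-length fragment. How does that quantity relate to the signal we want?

The missing release factor 1 (RF1) is the important detail. RF1 normally ends translation at amber, so failed incorporation tends to leave a truncated chain. Without it, near-cognate tRNAs read the codon more readily.

Now count the possible full-length products. Let P be the amount that receives phosphoserine and keeps it, S the amount that receives it and loses the phosphate, and M the amount that receives an ordinary amino acid. All three carry the isotopes and any purification tag, so the measured yield is Y = P + S + M. The wanted signal depends on P alone. With the phosphorylated fraction defined as f = P/Y, the useful amount is f × Y, and the remainder adds unwanted peaks.

Choosing by Y works only if f stays high. In this strain it does not: high-density labelling gives good reporter yields with f as low as about 0.1. Low-density growth at 37°C brings f to roughly 0.8–0.9 or better. Whether the loss comes from M or S is unsettled, but sparse, warm growth with an early harvest makes sense for either. The procedure follows:

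1. Shake about 10 colonies carrying the construct and phosphoserine machinery overnight at 37°C in 25 mL of ZY non-inducing medium with antibiotics.
2. Add 1 mL to 100 mL of complete labelled medium, such as Celtone, in a 500 mL baffled flask.
3. Shake at 37°C and 200 rpm, inducing with 0.11 mM IPTG at OD600 about 0.8.
4. Harvest about 4 hours later and purify.

For a new protein, estimate f from a small, identical culture in the unlabelled version of the medium. On a Phos-tag gel, f is the shifted intensity divided by the total. If much remains unshifted, measure intact mass. Serine, 80 Da lighter, suggests harvesting earlier, while another residue, such as glutamine, calls for different growth conditions or another host.

Expect nearly all the tau fragment to run behind its unphosphorylated control, and on that result commit the isotopes to the low-density recipe.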